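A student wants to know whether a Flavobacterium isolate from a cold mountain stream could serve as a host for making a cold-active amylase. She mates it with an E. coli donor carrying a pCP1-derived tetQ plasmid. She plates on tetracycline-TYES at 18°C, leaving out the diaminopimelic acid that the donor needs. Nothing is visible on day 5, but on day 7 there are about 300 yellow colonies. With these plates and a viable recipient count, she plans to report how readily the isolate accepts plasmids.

The colonies arose on tetracycline at days 6–7, and there is no mating with a plasmid-free donor to compare them with.

**Question 1. What does her count establish?**

It establishes neither transfer nor its absence. In the related F. psychrophilum, tetracycline-TYES can yield hundreds of recipient colonies at that time even when the donor carries no plasmid. Background of that size could account for her entire plate. Yellow color and donor counterselection offer no protection, because the false positives are themselves recipients. Whether her isolate behaves this way is unknown, and tetracycline does work in some Flavobacterium experiments.

**Question 2. How should she repeat the experiment?**

She should run a parallel mating with the same donor lacking the plasmid, using equal cell numbers, one batch of plates and the same incubation. The preferred remedy for background is to put aac(6′)-aph(2″) in place of the tetQ coding sequence, preserving the expression signals. In F. psychrophilum, 10 µg/mL gentamicin should then give transconjugants in 3–4 days with a blank control. Support for this is limited to one strain on one medium, so she must check that the dose suppresses her isolate at the real plating density. She should inspect both matings daily and pick while the control has no colonies. Similar counts on both mean that the selection is uninformative. She can keep tetracycline if its control stays blank throughout and her colonies contain the plasmid.

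**Question 3. How does she reach a number she can report?**

She restreaks random candidates alongside the parent and confirms them by plasmid extraction, since PCR from the first plate may amplify residual donor DNA. Transconjugants per recipient then equals (colonies × fraction confirmed) / (fraction plated × total viable recipients). If none of n picks is positive, she can say only that the true fraction is below about 3/n, with 95% confidence.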